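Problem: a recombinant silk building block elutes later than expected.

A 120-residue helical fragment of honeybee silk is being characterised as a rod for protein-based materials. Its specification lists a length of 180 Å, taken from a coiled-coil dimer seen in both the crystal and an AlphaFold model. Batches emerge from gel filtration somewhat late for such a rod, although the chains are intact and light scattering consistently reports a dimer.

Possible cause: each chain doubles over, creating a short four-helix dimer. The mass stays the same, and both crystallography and prediction can miss this packing.

Action: run size-exclusion-coupled small-angle X-ray scattering, since late elution could also reflect sticking to the column. Find the maximum dimension from P(r), the distance distribution. Fit ln[qI(q)] = constant − q²Rc²/2 where qRc is below 1.3 to find the cross-sectional radius. Keep the specification if the length approaches 180 Å and Rc is about 8–9 Å. Around 90 Å with 10–14 Å calls for a hairpin model instead.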